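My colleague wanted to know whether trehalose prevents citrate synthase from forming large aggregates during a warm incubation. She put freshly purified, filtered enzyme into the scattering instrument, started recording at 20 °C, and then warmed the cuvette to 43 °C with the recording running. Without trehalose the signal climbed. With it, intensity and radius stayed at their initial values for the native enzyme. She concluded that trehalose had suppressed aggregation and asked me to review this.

A flat trace misleads when damage happens before measurement, as with thawed samples, because aggregates may already exist and simply have stopped growing. Recovery then has to be measured by centrifugation.

Here, recording began on native enzyme and continued through the whole stress. Large aggregates could not have formed without lifting the signal from that baseline, and the control shows that the instrument detected them. Her reading is right. She should compare the curves as usual and take the lowest dose that reproducibly holds the baseline for the length of her incubation.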